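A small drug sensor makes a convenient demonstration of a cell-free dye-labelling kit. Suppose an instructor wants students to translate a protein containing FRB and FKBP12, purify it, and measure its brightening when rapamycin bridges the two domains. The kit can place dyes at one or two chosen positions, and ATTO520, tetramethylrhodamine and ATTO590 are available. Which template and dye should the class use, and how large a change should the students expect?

The class should use one N-terminal ATTO520, with FRB ahead of FKBP12 and no dye in the linker.

It is tempting to show off the kit by filling both labelling positions, particularly as double labelling can improve antibody-based sensors. In the linked FRB and FKBP12 pair, a second dye in the linker lowers the fold response. Because that response is a ratio, additional quenching is useful only when binding releases it, and additional fluorescence that ignores the drug makes the ratio smaller.

Domain order also needs a deliberate choice. A single N-terminal dye responds more with FRB first, whichever of the three dyes is used, and ATTO520 responds best. The likely explanation is that FRB has four tryptophans to quench a nearby dye, whereas FKBP12 has one, although the changed geometry could account for it instead.

1. Prepare a template encoding a short N-terminal tag with one labelling site, eight flexible residues, FRB, a linker of about fifteen residues, and FKBP12.
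2. Incorporate ATTO520 into the tag during cell-free translation.
3. Purify the protein and dilute it to 0.5 nM in phosphate-buffered saline containing Tween 20 and 1% bovine serum albumin.
4. Add rapamycin to 1 µM in one portion, and the same volume of solvent to another.
5. Read both portions at 25 °C with identical instrument settings.
6. Divide the fluorescence with rapamycin by the fluorescence without it.

Students should expect about 1.5-fold brightening. Most of the quenching persists after binding, so this modest rise is what a working sensor looks like.

The same advantages are not established for other bridged pairs. Students who go on to a new pair should start with the more tryptophan-rich domain first, and also make the reverse order with the same single dye. They should compare saturating ligand with solvent, side by side at equal sensor concentration, and adopt the order that responds more.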